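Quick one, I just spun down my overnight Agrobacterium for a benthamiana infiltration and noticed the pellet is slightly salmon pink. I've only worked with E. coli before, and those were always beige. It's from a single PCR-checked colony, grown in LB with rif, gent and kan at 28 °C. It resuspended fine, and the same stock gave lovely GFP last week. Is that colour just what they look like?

Yes, that's normal. Agrobacterium pellets are often pale salmon pink, and rifampicin can add a slight orange tint. With a checked colony, triple selection and good GFP from the same stock last week, I'd go ahead.

Resuspend to an OD600 of about 0.3 to 0.5 in 10 mM MES (pH 5.6), 10 mM MgCl2 and 150 µM acetosyringone. Leave it at room temperature for two to three hours, infiltrate, and look for GFP after two or three days.

If you have spare leaf space, include a patch of last week's GFP strain whenever you try a new construct, as it makes a handy positive control.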